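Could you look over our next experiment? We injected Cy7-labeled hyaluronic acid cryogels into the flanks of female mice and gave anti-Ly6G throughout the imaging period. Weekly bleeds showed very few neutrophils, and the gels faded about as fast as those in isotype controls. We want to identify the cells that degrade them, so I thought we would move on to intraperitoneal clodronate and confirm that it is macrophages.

Keep neutrophils under consideration. A trickle of functional cells can still enter the gel and may provide ample oxidant. For now, write that depleting circulating neutrophils did not appreciably alter degradation and that their role is unresolved.

Spend your next cohort on gp91phox-deficient females and background-matched female controls. This removes the phagocyte oxidative burst however many cells arrive. Normalize fluorescence to an early image, then compare half-lives and plateaus.

Next, implant mice after irradiation and stem cell transplantation. Harvest gels while the signal is steady and as it begins dropping, looking for returning neutrophils. Run oxidized alginate alongside, since its hydrolysis should be unaffected by irradiation.

For any depletion, divide treated by control explant counts, both early and around the control half-life, using intracellular Ly6G for neutrophils. Clodronate needs this check too, because it may barely touch gel macrophages.

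If gels persist without the burst and break down as neutrophils reappear, you have support for a key role for functional neutrophils. Neither intervention is confined to one lineage, so macrophages could still contribute.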